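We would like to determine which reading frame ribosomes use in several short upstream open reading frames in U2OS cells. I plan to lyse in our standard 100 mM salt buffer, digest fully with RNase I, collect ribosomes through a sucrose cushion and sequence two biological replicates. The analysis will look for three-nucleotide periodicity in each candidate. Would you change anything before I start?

Your preparation suits the question. The one I would question is mild micrococcal nuclease digestion at around 350 mM salt. In U2OS cells, that can put about a fifth of mRNA reads in 3′UTRs, more than with lower salt or heavier digestion. Findings vary among labs, so anyone using it should check the effect locally. That mild recipe also prevents frame analysis.

You are digesting fully with RNase I at lower salt, which is the standard way to resolve frames in human cells. You have no need for a salt comparison.

Prepare both replicates with the same buffer and enzyme dose, recover the footprints and build the libraries normally. After removing rRNA reads, align the rest and group them by length. Use annotated start codons to set the P-site offset for each length, and keep the lengths that show clear periodicity in known coding regions. Then count P-sites in each of the three frames across your candidates. Go ahead as planned, and report frames supported by both replicates.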